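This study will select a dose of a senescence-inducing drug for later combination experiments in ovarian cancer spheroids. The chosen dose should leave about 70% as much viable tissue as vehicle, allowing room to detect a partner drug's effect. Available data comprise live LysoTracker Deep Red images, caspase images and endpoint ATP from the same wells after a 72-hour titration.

Select the dose at which a descending fit of total Deep Red fluorescence reaches 70% of vehicle, allowing two phases if needed. The total represents viable tissue because the dye occupies the living outer layers. No senescence peak will be assumed, since arrest reduces relative size more than it raises brightness. Waiting for caspase activation could set the dose severalfold too high and obscure the partner's contribution. Because this readout has been validated in few models, we will require EC50 agreement with ATP within about twofold and otherwise select from ATP.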